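A short peptide can hold an enzyme on a grain of zeolite through wash after wash. Add a releasing solution, though, and much of the enzyme comes off, even after mild crosslinking. Stronger crosslinking keeps it there, probably by tying neighbouring proteins into a net.

Now picture a medicated patch, made by pressing cured silicone onto an acrylic sheet. It looks finished, but peel it off and the silicone may stay behind, probably because it set before it could anchor. Both attachments survive manufacture and fail under a new stress.

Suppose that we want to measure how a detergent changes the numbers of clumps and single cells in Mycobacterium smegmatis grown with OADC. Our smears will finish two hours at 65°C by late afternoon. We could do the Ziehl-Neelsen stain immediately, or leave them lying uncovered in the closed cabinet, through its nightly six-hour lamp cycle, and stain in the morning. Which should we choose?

Once again, something is attached under one set of conditions and must endure another, and whatever lets go vanishes from the measurement. Our cells are the enzyme or the silicone. Hot dye, acid alcohol and water supply the challenge. We will undercount, and if clumps and single cells detach differently, we may misjudge the detergent too.

Choose the morning, for a reason that you couldn't deduce from either example. Heated albumin holds these smears badly, but UV-C from a germicidal lamp makes the albumin already in the broth an effective adhesive. It probably forms a protein net, although that is unproven. Waiting is no substitute for the light, so confirm that the cycle uses the germicidal lamp, and lay the slides face up beneath it for at least four hours. Lamps vary, so first compare counts against slides under dark paper. If you must finish today, use a crosslinker for 10 minutes at about 3.5 mW/cm².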